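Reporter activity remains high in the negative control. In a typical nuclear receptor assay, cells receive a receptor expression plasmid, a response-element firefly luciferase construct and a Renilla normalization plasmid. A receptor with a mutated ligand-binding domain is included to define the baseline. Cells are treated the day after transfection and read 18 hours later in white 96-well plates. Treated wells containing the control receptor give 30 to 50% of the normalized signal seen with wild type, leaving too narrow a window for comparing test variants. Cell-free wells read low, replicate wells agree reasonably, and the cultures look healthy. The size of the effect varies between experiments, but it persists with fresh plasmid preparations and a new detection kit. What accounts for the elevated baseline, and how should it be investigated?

The likeliest explanation is that the control receptor still responds to ligand. Many ligand-binding domain mutations only lower affinity, so a dose that saturates wild type can partly activate the mutant, especially when it is overexpressed. Differences in transfection would then explain the variation between experiments.

One plate should separate this from the alternatives. Compare empty vector, mutant and wild type, each with vehicle and a full ligand dose series, keeping total DNA constant. Include a reporter lacking the response elements, and examine raw firefly and Renilla values separately.

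If the mutant rises above empty vector with a right-shifted curve, it retains binding. Use a dose near the wild-type EC80 and titrate the receptor plasmid down, for example from 20 ng to 1 ng per well.

If empty vector responds as strongly as the mutant, an endogenous receptor is probably responsible. Confirm this with an antagonist or knockdown, and move to a cell line lacking that receptor.

If the mutant is already above empty vector in vehicle, suspect ligand-independent activity, often through AF-1, or activation by serum hormones. Use less receptor and charcoal-stripped serum, with phenol red-free medium for estrogen receptors. A Gal4 fusion of the ligand-binding domain with a UAS reporter avoids both AF-1 and most endogenous receptor activity, provided the test variants lie in that domain.

If treatment lowers Renilla while firefly stays flat, normalization is inflating the signal, so try a different promoter for Renilla. Induction of the reporter lacking response elements instead points to the vector backbone or luciferase stabilization, and calls for a different reporter.

For the variant comparisons, define the baseline with treated empty-vector wells and report each variant's EC50 and maximum response alongside its own vehicle control. A DNA-binding mutant is a useful additional negative control. Sequence the current control plasmid too, since fresh preparations from a mixed stock can carry wild type along, and check by Western blot that the variants express comparably.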